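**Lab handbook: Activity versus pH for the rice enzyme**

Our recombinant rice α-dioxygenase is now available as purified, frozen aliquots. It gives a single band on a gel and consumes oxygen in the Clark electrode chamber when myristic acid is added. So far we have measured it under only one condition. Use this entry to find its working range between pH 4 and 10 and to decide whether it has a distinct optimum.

1. **Use one buffer at a time.** α-Dioxygenases can lose much of their activity in phosphate, PIPES, HEPES or MOPS. A universal mixture carries any inhibitory ingredient into every assay. Since inhibition may change with protonation, it can make a broad profile look sharp even after normalization. Treat MES and TAPS as untested.

2. **Make three 0.2 M stocks.** Per 100 mL, use 1.64 g anhydrous sodium acetate for pH 4–6, 2.42 g Tris base for pH 7–9, or 1.50 g glycine for pH 9–10. Adjust the first two with HCl and glycine with NaOH. Titrate at 25 °C, because pH shifts with temperature, and dilute to 0.1 M in the assay.

3. **Record a reference rate.** Measure initial oxygen uptake in Tris at pH 7 and 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Keep the detergent constant, since it raises activity considerably.

4. **Run the series in replicate.** Include both Tris and glycine at pH 9, because holding pH fixed exposes the effect of the buffer itself.

5. **Check pH before and after each run.** Acetate at pH 6 and Tris at pH 7 buffer weakly, although they should cope with a reaction limited to about 0.25 mM oxygen. Neither holds pH 6.5 well.

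6. **Screen any additional buffer.** Add increasing amounts to the reference assay at matched pH and ionic strength, and reject it if rates decline beyond replicate scatter. Few homologues have been examined and the mechanism is unknown, so ours needs its own check.

7. **Draw one series per buffer.** Averaging across a step would hide a buffer effect. Confirm any narrow peak in a second buffer, and note that low rates in acid may partly reflect poor fatty acid solubility.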